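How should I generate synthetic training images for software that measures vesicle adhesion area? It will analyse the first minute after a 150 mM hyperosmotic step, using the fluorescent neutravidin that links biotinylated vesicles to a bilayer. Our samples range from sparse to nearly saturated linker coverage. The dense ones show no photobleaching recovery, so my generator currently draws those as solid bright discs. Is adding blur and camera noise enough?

Put dark holes in the discs, including the densest ones, and label those holes as unadhered. Otherwise your software may learn to count water blisters as contact, and they can cover up to about half a patch.

Absent recovery means only that thermal diffusion is negligible. Stretching by a blister creates a far steeper chemical potential gradient, which sweeps intact bonds toward close contact.

Set hole interiors near the linker-free background, and omit bright rims. Enlarge the patch by roughly the total hole area, then multiply the remaining brightness by initial area divided by remaining adhered area.

Scale fractional penetration from the edge as √(D/(RKΔΠ)), and hole size and spacing as √(αz/K). Here D is solute diffusivity in the gap, R is patch radius, K is membrane water permeability, ΔΠ is the osmotic pressure jump, α is Darcy water mobility and z is gap height. Crowding reduces D and α, so give dense patches small holes near the edge, and sparse patches larger, widespread ones.

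Experimental support for these scalings is only qualitative, so validate against real images with blisters identified by a lipid dye.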